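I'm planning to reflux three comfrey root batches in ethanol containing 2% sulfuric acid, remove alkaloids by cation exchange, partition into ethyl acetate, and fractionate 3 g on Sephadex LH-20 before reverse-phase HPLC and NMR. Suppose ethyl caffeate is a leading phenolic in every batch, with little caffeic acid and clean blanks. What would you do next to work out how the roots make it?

I'd first follow the caffeoyl group from root to NMR tube. In comfrey, much of it is held in esters such as rosmarinic acid, with some free caffeic acid. Refluxing these in ethanol with 2% sulfuric acid is essentially a preparation of ethyl esters: the free acid undergoes Fischer esterification, and bound caffeoyl groups can transesterify. With ethanol in huge excess, even partial conversion of those abundant precursors could make ethyl caffeate a leading phenolic while leaving little caffeic acid.

Next, cation exchange removes the alkaloids but passes the neutral ester, and concentrating any still-acidic ethanol would continue the reaction. Ethyl acetate then collects the ester efficiently, leaving more polar conjugates, and any caffeate ionised by neutralisation, in the water. That could exaggerate its prominence, although it wouldn't explain its origin. LH-20, HPLC and NMR would faithfully purify and identify it without revealing when it formed. Clean blanks don't reassure me because they contain no caffeoyl precursor, and three batches simply repeat the same chemistry.

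So I'd expect the ethyl caffeate to be mostly or entirely made in the flask, and I'd postpone biosynthetic work. I'd extract flash-frozen root in cold aqueous acetonitrile, without acid, alcohols or ethyl acetate, and run LC-MS directly against a standard, checking recovery with a spiked portion. Alongside, I'd put caffeic and rosmarinic acids through the original procedure, and reflux some root in acidified deuterated ethanol, where newly formed ester will be five mass units heavier. I expect labelled ester there, and mainly rosmarinic acid and related phenolics in the mild extract. Only ethyl caffeate found without ethanol exposure would justify looking for an enzyme.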